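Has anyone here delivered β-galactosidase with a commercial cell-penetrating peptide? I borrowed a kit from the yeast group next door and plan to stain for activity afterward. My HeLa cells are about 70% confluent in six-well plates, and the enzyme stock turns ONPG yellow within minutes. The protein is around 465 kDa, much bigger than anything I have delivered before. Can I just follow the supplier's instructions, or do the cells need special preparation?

Yes, follow the instructions. Preparation becomes an issue with your neighbors' yeast, where people are tempted to strip the wall to admit big proteins. With Xfect, that brings no demonstrated benefit, and their effort is better spent trying young cultures in salt-free MES. HeLa cells have no wall, and such a dilute buffer would injure them osmotically. Form the complexes as directed, apply them in the recommended medium, then wash and stain. Include a well with enzyme alone so that you can judge the background.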